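Dear colleague,

A chemist linking two stereochemically pure amino esters would naturally expect one product. Yet prolonged heating with base can give a mixture of isomers, probably because the base briefly removes protons from the stereocentres.

A plant biologist would likewise trust a reproducible PCR peak at the size of spliced RNA. But unspliced template can produce it too, probably through miscopying at hairpins. Both procedures create the variety they seem to reveal.

Now to your plan.

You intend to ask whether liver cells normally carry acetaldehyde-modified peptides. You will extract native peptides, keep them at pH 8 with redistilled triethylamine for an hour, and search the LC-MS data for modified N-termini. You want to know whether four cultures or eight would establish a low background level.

Your pH adjustment stands where the heating and the PCR stood. If it makes the modification, your estimate will run high, and eight cultures will merely agree on an artifact, as repeated PCRs do.

Triethylamine can itself carry acetaldehyde, even after distillation, adding 26.016 Da to N-termini. Dilute base may give little, but little is what you're seeking. Before choosing a sample size, run a synthetic peptide through everything with no triethylamine, with untreated reagent, and with pretreated reagent. For the last, add n-propylamine at 7–9 mol% of the triethylamine and wait 20 minutes at room temperature. It should show no adduct. Since scavenger might also strip genuine, reversible adducts, check recovery of a deliberately modified peptide before piloting four cultures.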